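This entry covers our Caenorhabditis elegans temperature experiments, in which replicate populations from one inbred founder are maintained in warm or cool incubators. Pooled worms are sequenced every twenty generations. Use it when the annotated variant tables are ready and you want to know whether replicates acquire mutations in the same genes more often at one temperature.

1. Exclude founder, synonymous and low-frequency variants to focus on new functional candidates.
2. Count sampling dates per mutation per population. Doing this by gene would confuse successive transients with persistence.
3. **Prepare gene sets both with and without mutations seen only once.** This matters most, because private transients dilute overlap and can create a temperature difference. Frequency thresholds pass short spikes, and chance corrections cannot reverse the dilution. Two detections suffice, without fixation.
4. Tabulate transient-only genes by temperature, coverage and batch to reveal any imbalance.
5. For each version, average J = |A∩B| / |A∪B| within temperatures and take the difference. Permute population labels to test it, since pairwise scores are dependent.
6. Rerun with high-frequency final-sample newcomers included, because their persistence is unknown.
7. Present both versions, citing persistent sets for lasting change. Suspect transients if the gap closes and the less similar group had more.

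Evidence on the typical size of this effect is thin, so judge it from your own two estimates. Sparse sampling can exclude real adaptation.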